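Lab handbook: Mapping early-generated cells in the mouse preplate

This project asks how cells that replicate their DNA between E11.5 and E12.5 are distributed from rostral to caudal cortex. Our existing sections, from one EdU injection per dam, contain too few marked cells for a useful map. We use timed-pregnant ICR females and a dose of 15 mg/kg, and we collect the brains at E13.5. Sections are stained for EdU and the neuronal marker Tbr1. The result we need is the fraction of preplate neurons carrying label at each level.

1. Confirm the collection age before booking injections. When offspring have to be reared, four-hourly dosing on this day can lose almost all of them to stillbirth or abandonment, and four injections six hours apart are used instead. Our brains are taken at E13.5, well before delivery, so that restriction does not apply. Set the interval by S-phase coverage as usual.

2. Count noon on the plug day as E0.5, and weigh each dam before dosing. Consistent staging matters because neurogenesis changes quickly at this age.

3. Inject 15 mg/kg intraperitoneally at noon on E11.5, then at 16:00, 20:00, midnight, 04:00 and 08:00, for a total of 90 mg/kg. Each pulse is brief, and four hours is about the length of S phase, so few progenitors can pass through it unmarked.

4. Include single-injection and vehicle-injected dams. The first group shows how much labeling the repeats add, while the second provides a reference for background and tissue health.

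5. Check the dams at each injection, following the approved animal protocol. Repeated handling is stressful whatever the collection date.

6. Collect and fix at E13.5, noting resorptions and embryo size. Compare cortical thickness and pyknotic nuclei with the vehicle group, because EdU can still damage embryonic tissue.

7. Develop the EdU signal, stain for Tbr1, and image matched rostral, middle and caudal sections. Cortical regions develop at different times, so one level cannot represent the rest.

8. At each level, divide the number of preplate cells positive for both markers by all Tbr1-positive preplate cells. Average within litters, since the dam is the unit that was treated.

9. Report the result as the fraction descended from cells in S phase during the window. Progenitors pass label on when they divide, so some marked neurons may have been born after the injections ended.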